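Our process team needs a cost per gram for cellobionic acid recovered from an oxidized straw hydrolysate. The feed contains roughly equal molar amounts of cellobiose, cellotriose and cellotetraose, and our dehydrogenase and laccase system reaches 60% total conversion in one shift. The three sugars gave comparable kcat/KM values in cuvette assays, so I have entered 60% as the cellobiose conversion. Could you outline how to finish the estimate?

Measure that entry first. Longer chains may be oxidized ahead of cellobiose despite comparable constants, leaving you less product than budgeted. This is not established for every enzyme, so check yours.

Run the real feed in triplicate with your process dose and acceptor system. Sample throughout the shift, and quantify all three sugars and their acids chromatographically against individual standards. Verify that each pair's total holds steady. Replace 60% with cellobiose's own final acid/(acid + sugar), calculate the mass recovered after purification losses, and divide the batch cost by that mass.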